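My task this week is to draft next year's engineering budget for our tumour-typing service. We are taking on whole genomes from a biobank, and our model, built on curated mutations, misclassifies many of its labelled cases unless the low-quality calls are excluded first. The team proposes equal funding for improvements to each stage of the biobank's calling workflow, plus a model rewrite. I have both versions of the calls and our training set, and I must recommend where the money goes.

An even split assumes that the harm is evenly spread, and I should test that before costing anything. A single false substitution that keeps appearing in one context can be responsible for most of the drop, probably because it distorts every genome in the same direction while scattered mistakes leave the pattern readable.

I need trinucleotide profiles of excluded, retained and training mutations for each diagnosis. Classes overrepresented across unrelated diagnoses go on my shortlist, and I will look at whether they sit in homopolymers. For each, I will strip only its flagged calls from the raw files and run the existing model again. Its priority is the accuracy regained as a fraction of what all the filters regain together.

That fraction could be around four-fifths, but the support is too slight to budget on without checking. I will repeat the test on untouched cases, alongside an equally large removal from other classes. If one artefact dominates, tracing its source gets funded first. Otherwise I will test cumulative removals. Production keeps every filter, and the rewrite waits, since a new architecture could fail similarly.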